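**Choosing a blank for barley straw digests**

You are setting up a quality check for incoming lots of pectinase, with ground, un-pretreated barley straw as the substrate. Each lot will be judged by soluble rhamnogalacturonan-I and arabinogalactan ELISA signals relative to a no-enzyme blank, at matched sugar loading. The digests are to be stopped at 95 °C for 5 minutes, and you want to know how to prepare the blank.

**Risk:** A heated blank may read too low. Both signals decline substantially in the liquid when un-pretreated corn stover or switchgrass is heated this way without enzyme. Barley blanks, and perhaps the digests too, are reasonable suspects. Heating everything makes such a decline invisible.

**Diagnosis:** Prepare blanks and digests in duplicate. Heat one of each and chill the other. Clarify, load equal sugar, and compare them with an antibody against each of the two glycans.

**If only the blank falls:** Heating alters your baseline, so evaluate cold handling for both sample types to keep them comparable.

**If the digest falls:** Try 5 minutes on ice, then clarify cold and freeze. This will not necessarily suffice, because intact pectinase could work during plate drying. Add pectinase to a clarified blank immediately before coating and require both signals to stay unchanged.

**Action:** Specify heat if neither pair differs. Where heat lowers a signal and the pectinase addition has no effect, specify cold handling for blanks and digests alike.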